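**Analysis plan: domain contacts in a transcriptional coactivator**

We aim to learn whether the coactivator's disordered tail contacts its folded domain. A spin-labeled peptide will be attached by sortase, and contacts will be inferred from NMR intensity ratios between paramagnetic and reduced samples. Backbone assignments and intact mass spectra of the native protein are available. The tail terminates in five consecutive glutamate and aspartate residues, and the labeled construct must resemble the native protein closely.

Unlabeled protein would dilute the broadening and hide contacts. Because acidic residues adjoining the recognition motif can impede ligation despite disorder, we will separate them from it with one glycine. We will allow roughly four hours at room temperature, reserving a faster, ten-residue glycine-serine spacer for use if degradation intervenes. Since supporting evidence is sparse, a time course with the actual spin-labeled peptide will set the endpoint. Before interpreting intensities, we will calculate conversion as the product's mass peak area over the combined product, substrate and hydrolysis areas.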